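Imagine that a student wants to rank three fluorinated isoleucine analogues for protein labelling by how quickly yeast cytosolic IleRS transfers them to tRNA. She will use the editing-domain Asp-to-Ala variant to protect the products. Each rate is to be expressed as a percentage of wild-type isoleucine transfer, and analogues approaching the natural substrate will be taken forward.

**1. What should count as 100%?**

The variant's own isoleucine transfer rate should. This yeast variant charges isoleucine at only a quarter to a third of the wild-type steady-state rate, and in a eukaryote-like bacterial counterpart the transfer step slows too. If yeast shares that second defect, a wild-type reference would make every analogue look worse than it is.

**2. Could she just divide the wild-type reference by three or four?**

No. Wild-type turnover is limited by a different step, probably product release, so its decline does not measure a change in transfer. She must preform the isoleucyl adenylate on each protein, mix with the same limiting labelled tRNA, quench rapidly and fit single exponentials. She should then double the variant's concentration until its rate stops increasing.

**3. How should she run and score the analogues?**

She should start from times that capture the variant's isoleucine plateau and extend them for any analogue still rising. She should then rank by 100 × k(analogue)/k(Ile), taking both constants from the variant, and advance the highest scorers.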